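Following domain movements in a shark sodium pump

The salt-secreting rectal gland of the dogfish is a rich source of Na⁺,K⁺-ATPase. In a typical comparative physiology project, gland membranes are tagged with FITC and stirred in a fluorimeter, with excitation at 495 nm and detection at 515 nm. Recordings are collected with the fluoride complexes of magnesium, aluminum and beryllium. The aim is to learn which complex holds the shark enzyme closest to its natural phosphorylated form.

Although ranking all three recordings seems natural, the aluminum recording should be withheld. On the related gastric pump, millimolar aluminum with fluoride dims FITC strongly and apparently nonspecifically. Such dimming can overwhelm a real change of several percent and pass for a separate conformation. Blanks lacking label or fluoride cannot expose it, since dye and complex never meet in them.

Build the comparison around the phosphoenzyme itself. In potassium-free buffer, add 5 mM MgCl₂ and 5 mM phosphate to form E2P. Give a second sample 1 mM BeSO₄ with 4 mM NaF, and a third 5 mM MgCl₂ with 10 mM NaF. Let each level off, correct for dilution and drift, and express the change as a percentage of baseline. Then ask which analog matches E2P in sign and magnitude. Examine the aluminum complex by a structural method.

Gastric behavior may not transfer exactly to shark enzyme. To check, apply each full mixture to free dye and denatured labeled membranes while monitoring pH. Accept aluminum fluoride only if both remain unaffected at a fully inhibitory concentration.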